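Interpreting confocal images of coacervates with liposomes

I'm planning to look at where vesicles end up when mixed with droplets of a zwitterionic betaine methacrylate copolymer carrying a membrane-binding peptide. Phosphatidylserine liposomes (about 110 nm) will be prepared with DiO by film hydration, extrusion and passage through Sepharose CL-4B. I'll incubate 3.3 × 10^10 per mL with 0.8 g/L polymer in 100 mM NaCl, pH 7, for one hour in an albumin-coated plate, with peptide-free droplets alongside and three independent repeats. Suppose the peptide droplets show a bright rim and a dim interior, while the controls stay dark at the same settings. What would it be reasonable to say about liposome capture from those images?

The images locate DiO, so the first question is whether the dye still marks liposomes. Free dye could conceivably stick to peptide-bearing droplets, and the peptide-free control would not exclude that. However, DiO has two long alkyl chains and is practically insoluble in water. Incorporated in the lipid film, it stays in bilayers, while extrusion removes large dye aggregates and CL-4B removes small material. A bright false rim would require a substantial dye pool to survive both steps or leave the membranes within an hour, and neither is likely, even with albumin coating the plate.

The dim interior could also be optical, since droplets refract and scatter light. These hydrated droplets should have only a modest refractive index contrast, though, and so little dye absorbs negligible excitation light. Some fading deep within large droplets is plausible, but it would hardly turn uniform fluorescence into a sharp ring in equatorial sections near the plate. Surface accumulation is also physically sensible, because a 110 nm vesicle is much larger than the likely polymer mesh and meets binding peptides as soon as it arrives.

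It is therefore reasonable to conclude that the droplets capture phosphatidylserine liposomes in a peptide-dependent manner, mainly at their surface, with little penetration after one hour in 100 mM NaCl at pH 7. The images do not measure the fraction captured or resolve whether each bound vesicle remains intact.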